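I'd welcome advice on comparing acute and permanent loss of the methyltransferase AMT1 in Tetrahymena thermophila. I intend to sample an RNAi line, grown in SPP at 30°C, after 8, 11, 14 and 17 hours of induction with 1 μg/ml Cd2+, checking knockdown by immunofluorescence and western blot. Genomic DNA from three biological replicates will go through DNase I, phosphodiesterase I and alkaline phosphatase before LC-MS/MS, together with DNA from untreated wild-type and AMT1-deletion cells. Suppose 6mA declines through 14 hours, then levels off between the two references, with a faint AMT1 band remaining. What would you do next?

Let's start with what the RNAi cells get that our references don't, which is cadmium. Could it lower 6mA by itself? It would have to remove a sizeable fraction of an abundant mark, yet 1 μg/ml is a routine, tolerated induction dose in SPP, where medium components and metallothioneins bind the metal. Mild toxicity would also slow replication, tending to preserve methylation. With AMT1 visibly depleted, cadmium is an unlikely explanation for the decline.

Next we have the digestion enzymes, which can carry bacterial 6mA. That matters in genomes with trace methylation, but Tetrahymena has roughly one methylated adenine per one or two hundred. Reagent background should be tiny by comparison, and it couldn't hold the RNAi samples above identically digested deletion DNA.

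Then we have the medium, which eventually runs out. Seventeen hours allows roughly five or six doublings, and we expect 6mA to fall mainly through replication without full maintenance. A culture reaching stationary phase could therefore level off too. That depends on starting density, although the surviving band already gives us a simple explanation.

So our working reading is partial knockdown, with residual AMT1 maintaining intermediate methylation. Next we repeat with cell counts, diluting into fresh cadmium-containing SPP to maintain log growth through about 24 hours, with cadmium-treated wild type alongside. If the plateau holds while cells divide, we take 14 to 17 hours as our acute condition and map 6mA, for example by SMRT sequencing, against wild type and the deletion. Differences from the deletion may reflect remaining enzyme, so we can't assign them all to long-term adaptation.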